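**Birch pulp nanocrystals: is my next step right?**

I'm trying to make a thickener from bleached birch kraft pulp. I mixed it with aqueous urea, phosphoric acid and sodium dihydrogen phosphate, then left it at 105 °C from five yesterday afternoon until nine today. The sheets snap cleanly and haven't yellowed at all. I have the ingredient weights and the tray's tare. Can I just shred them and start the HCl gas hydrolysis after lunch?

**Best answer:** Put them back in a vented oven at 105 °C until their weight nearly stops falling, usually two to three days overall. Aim for slightly more than your dry ingredients minus the urea, and wait out the slow tail as its breakdown products leave.

Even crisp, white sheets can be undercured. Without washing, those turn black on contact with HCl gas, with no heat needed, and they stay black. The timing comes from cotton, so follow your own weighings and expose a scrap first. If it blackens, keep curing.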